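Making hydrogen with light requires an absorber and a source of electrons. Some positively charged dyes do the absorbing usefully only when clustered. Molar ascorbate supplies the electrons, but can also break up the clusters and halt production, probably by ousting the counterions that bind them.

Testing membrane damage requires vesicles in osmotic balance, usually provided by sodium chloride. That salt also enables gold nanoparticles to cause leaks that they scarcely cause alone, possibly by stiffening the membrane. In each example, a concentrated component has a second, unassigned effect.

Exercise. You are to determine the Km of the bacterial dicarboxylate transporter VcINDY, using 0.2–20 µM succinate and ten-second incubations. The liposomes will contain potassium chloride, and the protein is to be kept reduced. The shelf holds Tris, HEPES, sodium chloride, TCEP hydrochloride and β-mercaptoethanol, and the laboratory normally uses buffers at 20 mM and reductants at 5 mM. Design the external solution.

Solution. Every supporting component will far exceed the substrate, so ask which could exert a weak effect that abundance would magnify. TCEP stands out because it has three of the carboxylate groups that the transporter recognises. Like ascorbate, it probably crowds out a scarcer anion. Unlike the saline, it lowers the response, so rates would be too small to fit or would yield a misleading Km.

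Size does not make TCEP inert. At 5 mM it suppresses uptake of 1 µM succinate completely, although at 0.5 mM it does not inhibit. Choose 20 mM HEPES adjusted to pH 7.5 with Tris, 100 mM sodium chloride and 5 mM β-mercaptoethanol, which this protein tolerates. Balance the internal solution osmotically. Before collecting the full curve, test the lowest succinate concentration with and without reductant, subtracting protein-free blanks. The two initial rates should agree.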